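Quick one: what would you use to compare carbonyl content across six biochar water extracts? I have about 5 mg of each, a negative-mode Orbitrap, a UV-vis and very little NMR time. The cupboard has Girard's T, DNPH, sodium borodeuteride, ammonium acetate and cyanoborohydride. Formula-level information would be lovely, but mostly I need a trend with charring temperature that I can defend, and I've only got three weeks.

I'd use DNPH with UV-vis, since ionization differences could fake a trend on the Orbitrap.

React triplicate 0.3 mg portions with about 1 mM DNPH in dilute HCl for an hour, add excess NaOH and read near 450 nm after exactly ten minutes, because the color fades. Subtract reagent blanks and each extract's own alkaline absorbance. Calibrate with pyruvate and report equivalents per mg of carbon, or ash-free mass. Check spike recovery on the temperature extremes first.

For formulas, reduce 1 mg of each with excess borodeuteride overnight, acidify, desalt on PPL and run at maximum resolution beside untreated controls. That is also your fallback if background color swamps DNPH. Agreement between the two would make the trend easy to defend.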